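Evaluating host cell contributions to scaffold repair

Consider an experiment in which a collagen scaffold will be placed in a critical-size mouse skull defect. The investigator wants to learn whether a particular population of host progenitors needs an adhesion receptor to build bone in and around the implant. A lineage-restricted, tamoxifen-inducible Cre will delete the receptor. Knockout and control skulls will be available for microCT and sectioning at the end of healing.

Choose the outcome by comparing where bone forms with where the driver recombines. Skull repair can add bone on the outer surface, at the leading edge and on the dural surface. When a driver misses a major site, a single microCT total can fail to reveal an effect that separate tracing detects. In 1 mm parietal defects, the dural surface alone contributes about 60% of new bone. Neither that share nor the disagreement between readouts is established for large, scaffold-filled defects, so begin by mapping the model in use.

1. Map recombination. Give injured, implanted Ai9 reporter mice the tamoxifen schedule intended for deletion, and examine all three sites.
2. Map bone formation. Trace the sites in a few control defects at the planned endpoint. Record any isolated bone within the scaffold separately.
3. Select the readout. Pooled microCT may be adequate if the main bone-forming sites are labeled. If substantial bone lies in poorly labeled territory, or mapping is impractical, analyze by site and designate new bone area at the targeted sites as primary. This is the most consequential decision.
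4. Match the groups. Knockouts and Cre-negative controls should receive the same scaffold and the same tamoxifen.
5. Prepare the tissue. Keep both faces of the skull intact, decalcify, and cut 10 μm sagittal sections through the center. Stain with hematoxylin and eosin.
6. Identify new bone. The cement line, together with differences in staining and collagen alignment, distinguishes it from the original plate.
7. Measure each site. Outline bone above the old outer cortex, beyond the cut edge and beneath the old inner cortex. A region drawn only inside the defect leaves out surface deposits.

Compare genotypes within each site, treating the mouse as the experimental unit. If the scaffold delivers a drug, include vehicle-loaded scaffolds and test the genotype-by-treatment interaction. Report every site, and judge the receptor's role from those that the driver reaches.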